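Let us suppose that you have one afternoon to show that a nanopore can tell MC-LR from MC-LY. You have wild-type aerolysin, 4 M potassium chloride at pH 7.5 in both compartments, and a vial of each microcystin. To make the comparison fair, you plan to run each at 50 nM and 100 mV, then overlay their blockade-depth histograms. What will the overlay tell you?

Taken at face value, it could have you blaming the pore for poor identification when the fault lies in your loading. Equal concentrations sound fair, but these compounds have different limits. MC-LR behaves well at 50 nM. At that same concentration, MC-LY gives blockades with two levels, and often the current does not come back. Which level would you put in your histogram?

So bring MC-LY down to 25 nM or below. We don't yet know why the two levels appear, but we do know that dilution brings back usable events.

Next, change the voltage for both runs. MC-LY is hydrophobic, and at 100 mV you wait through long events and collect too few. At 160 mV you can separate the pair by depth.

Now, with the afternoon slipping away, you will want to reach for the pipette. Look at the trace first. If you see steps, dilute. If you see occasional clean events that finish promptly, try letting it run longer. Make your overlay at 160 mV, with MC-LR at 50 nM and MC-LY at no more than half that.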